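Artificial blood meals are meant to show how a mosquito responds to feeding. Their plasma is often heated first, which disables some components, possibly the immune proteins called complement. The insects still feed, but the usual rise in transcripts from their resident bacterium Wolbachia disappears, and a real response is missed.

Cold can mislead too. When the protein EF-Tu carries two dyes that distinguish its open and compact shapes, freezing and thawing can add a false signal resembling the compact one. Nobody knows why. These cases share no established mechanism, but in each, conventionally treated material is wrongly taken to represent fresh material.

Consider a worked case.

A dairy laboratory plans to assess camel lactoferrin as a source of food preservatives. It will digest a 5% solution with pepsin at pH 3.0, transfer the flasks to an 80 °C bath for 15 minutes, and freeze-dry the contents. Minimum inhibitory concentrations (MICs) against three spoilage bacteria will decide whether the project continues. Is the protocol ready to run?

The decision rests entirely on material that has been through a hot step, and any activity too fragile for that step will go unrecorded. The digest corresponds to the plasma, and bacterial inhibition to the response that vanishes. Any loss would raise the MICs and could end a worthwhile project.

The protocol needs one more comparison. Heat inactivation of pepsin can leave a lactoferrin hydrolysate about twentyfold less antibacterial than stopping at pH 8.0. Although the peptide lactoferricin withstands heating, the whole digest may depend on other components. That figure need not hold for camel protein or these bacteria.

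Simply omitting the bath would leave pepsin working. Instead, divide each digest, heat one half, and bring the other gradually to a steady pH 8.0 with 1 M NaOH. Equalise final pH and salt. A heated-to-unheated MIC ratio of four or more across independent digests suggests real loss, in which case the unheated values should decide.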